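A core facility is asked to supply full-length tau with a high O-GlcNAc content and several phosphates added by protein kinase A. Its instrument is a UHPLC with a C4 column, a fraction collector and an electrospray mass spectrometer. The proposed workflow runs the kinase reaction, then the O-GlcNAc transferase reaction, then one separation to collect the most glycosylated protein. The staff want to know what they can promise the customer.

The only separation comes after the tau has been phosphorylated.

**1. Why does that matter?**

The transferase modifies tau incompletely, so the workflow depends on enrichment. For full-length S262A tau, C8 provides it before phosphorylation. After ERK2 or brain extract, limited evidence shows none detectable by MALDI-TOF, even with four or five phosphates. This facility's kinase, column and detector could behave differently.

**2. How can the staff find out?**

They should glycosylate phosphorylated and unphosphorylated portions identically, fractionate both on C4, and compare sugar per protein across each peak. Click labeling is the readout to use, because it does not require resolved masses.

**3. What should they do with the result?**

If both portions enrich, yield and site pattern decide the order. If neither does, another separation or protein ligation is worth trying. If only unphosphorylated tau enriches, they should glycosylate, enrich, recycle poor fractions and phosphorylate last. They should then check the customer's sites against an unglycosylated control, since similar totals can conceal a local decrease. They should promise no occupancy until this pilot is finished.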